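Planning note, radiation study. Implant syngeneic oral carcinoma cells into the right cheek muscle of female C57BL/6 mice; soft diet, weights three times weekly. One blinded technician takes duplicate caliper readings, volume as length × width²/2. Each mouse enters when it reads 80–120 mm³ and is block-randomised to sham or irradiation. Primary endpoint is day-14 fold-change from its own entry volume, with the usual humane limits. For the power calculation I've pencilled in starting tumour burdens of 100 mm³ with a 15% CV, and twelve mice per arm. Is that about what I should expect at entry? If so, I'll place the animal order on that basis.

The injected cells settle inside the cheek muscle and grow beneath muscle fibres, connective tissue, skin and fur. When the technician closes the calipers, the jaws touch those coverings, so the number recorded describes tumour plus whatever surrounds it. A reading of 100 mm³ corresponds to equal length and width of about 5.8 mm. If normal tissue contributes just one millimetre to each dimension, the tumour itself is about 57 mm³, and with two millimetres it is under 30. Those thicknesses are illustrative, but at this size a small offset matters greatly.

That reading then decides whether the mouse enters. Values spread evenly between 80 and 120 have a CV near 12 percent, so 15 percent looks reasonable on paper. However, the entry window creates that tightness. A small, deep tumour and a larger, superficial one can produce the same reading and enter together. Duplicate measurements reduce random error but repeat the same tissue offset, while blinding and randomisation protect the comparison from bias without making the starting burdens uniform.

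Over the next fortnight, soft diet and regular weighing address feeding trouble, so I have nothing to add there. The entry value, though, returns as the denominator of the endpoint. Using each mouse as its own baseline does not cancel an added thickness, which inflates a small tumour proportionally more than a large one. Growth and shrinkage are both likely to look compressed, and swelling after irradiation could blur the difference further. Twelve per arm might suffice, but that depends on the variability of day-14 fold-change, which the entry CV cannot supply.

I would expect recorded volumes near 100 mm³, with true burdens probably smaller and more variable, and I would hold the main order. First, run about six mice, pairing calipers with ultrasound at entry and day 14. If the two agree closely, keep the calipers and size the study from the observed spread in log fold-change, with a margin for so small a pilot. If they diverge, use ultrasound for entry and endpoint, and calculate the order from those measurements.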